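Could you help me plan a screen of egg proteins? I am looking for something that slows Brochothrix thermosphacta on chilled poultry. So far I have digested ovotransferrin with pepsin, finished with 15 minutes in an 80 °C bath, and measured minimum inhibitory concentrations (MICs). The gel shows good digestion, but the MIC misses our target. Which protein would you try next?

I would first retry ovotransferrin without the hot bath. Heating can weaken lactoferrin digests about twentyfold even though their best-known peptide, lactoferricin, is heat-stable, perhaps because other components supply the activity. Whether ovotransferrin behaves similarly is uncertain, so test it directly.

Halve your next digest. Heat one portion, and inactivate pepsin in the other by stirring in 1 M NaOH until the pH settles at 8.0. Compare MICs at matching pH and salt. If separate digests repeatedly show a fourfold or greater penalty from heating, drop the bath from your screen.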